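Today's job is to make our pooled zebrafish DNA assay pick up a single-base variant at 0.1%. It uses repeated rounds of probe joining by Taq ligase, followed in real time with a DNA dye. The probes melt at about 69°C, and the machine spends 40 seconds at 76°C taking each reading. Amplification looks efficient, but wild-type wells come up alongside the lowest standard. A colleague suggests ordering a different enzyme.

I will tackle timing before buying anything. That reading probably doubles as a ligation step despite the heat, seeding false product that amplifies efficiently too. Removing ten seconds might lower my limits about threefold.

I will step down from 30 seconds towards 15, stopping when readings become unreliable, and trim one probe on each strand to a Tm of 65–67°C. Support for this is narrow, so each setting gets standards and about 25 wild-type wells. I will keep the one where their mean Ct minus three standard deviations corresponds to the lowest frequency.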